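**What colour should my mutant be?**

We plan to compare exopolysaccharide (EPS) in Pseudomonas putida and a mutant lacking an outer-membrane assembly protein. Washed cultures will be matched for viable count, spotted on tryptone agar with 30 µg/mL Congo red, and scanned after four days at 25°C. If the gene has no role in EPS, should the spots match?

**Best answer**

Uneven inocula are the usual worry, but your matched counts cover that. What I notice is that the measuring agent is present throughout growth. Anything administered to permit a measurement can also alter it. Urethane anaesthesia, for reasons unknown, slows the electrical rhythm recorded from degenerating mouse retinas.

Here the dye could stunt the strain with the poorer barrier, giving a paler spot that you would blame on EPS.

In Myxococcus, ordinary Congo red doses can inhibit an envelope mutant with normal EPS, and complementation would cure that too. For your species this is only a suspicion, so compare each strain's plating efficiency with and without dye. Stain separately with calcofluor white and trypan blue, starting at 50 and 20 µg/mL respectively, and confirm that they allow equal growth and distinguish your parent from an EPS-negative control.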